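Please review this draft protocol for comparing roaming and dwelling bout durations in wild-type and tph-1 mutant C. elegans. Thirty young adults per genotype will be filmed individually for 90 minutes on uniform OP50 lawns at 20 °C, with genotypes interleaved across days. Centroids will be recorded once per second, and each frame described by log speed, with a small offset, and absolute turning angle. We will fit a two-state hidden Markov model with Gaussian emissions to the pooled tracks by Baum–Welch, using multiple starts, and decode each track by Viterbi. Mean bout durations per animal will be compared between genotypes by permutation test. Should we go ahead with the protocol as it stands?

Your interleaving and uniform lawns deal with the main environmental differences, and permuting animals avoids treating bouts as independent replicates. Multiple starts make a poor local optimum unlikely. Ninety minutes will truncate some long bouts, which matters for absolute durations but would tend to compress a real difference.

The harder question is whether a decoded bout means the same thing in both genotypes. Roaming and dwelling last tens of seconds to many minutes, while your observations describe single seconds. A dwelling worm makes short runs, reverses and pauses, and a roaming worm occasionally slows. Your model treats successive frames as independent within a state, so several unusual frames count as repeated evidence for a switch. Log speed also spreads out near-stationary frames, whose turning angles are largely centroid jitter, and a Gaussian describes that bounded angle poorly. The best two-state fit could therefore separate pausing from moving, or chop real bouts into fragments. Neither more starts nor Viterbi decoding would fix this.

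Such errors need not cancel between genotypes. Loss of serotonin synthesis affects slowing on food, so tph-1 animals may move differently within a state as well as switch at different rates. Pooling imposes one set of emissions on both. If dwelling mutants move somewhat faster, they will cross the shared boundary more often and appear to have shorter dwelling bouts, even with identical true durations. That is also the direction you would expect biologically, so the artefact would look convincing. The permutation test would detect the difference without telling you its source.

I would keep the filming but change the analysis, because as drafted it carries a real risk of reporting altered movement as altered bout duration. Fit the model to speed and turning averaged over windows of about ten seconds, letting emissions differ by genotype. Then, before comparing durations, check the decoded bouts against blinded manual annotation of a few tracks from each genotype.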